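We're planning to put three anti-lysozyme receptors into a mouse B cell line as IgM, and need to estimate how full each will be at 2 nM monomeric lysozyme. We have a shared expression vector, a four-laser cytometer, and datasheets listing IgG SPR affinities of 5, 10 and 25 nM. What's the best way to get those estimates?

Your constants describe free proteins, whereas your question concerns anchored ones. An equation can be perfectly correct and still mislead when its inputs come from a different physical setting.

Putting the datasheet values into a binding equation assumes that IgG and surface IgM bind alike. For insulin, that assumption can greatly underestimate a receptor and even invert a ranking at equal expression. The cause is unresolved and examples are few, so with lysozyme it's a possibility to test. You could otherwise call your fullest receptor the emptiest.

Get the estimates directly from the transfected cells. Gate on matching surface IgM with a Fab, and titrate singly biotinylated lysozyme from well below 2 nM to saturation, washing quickly and consistently. Measure dissociation in excess unlabeled lysozyme too, which should reveal whether washing costs much signal. After subtracting a nonbinding control, report the 2 nM signal divided by the plateau, together with each receptor's half-life.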